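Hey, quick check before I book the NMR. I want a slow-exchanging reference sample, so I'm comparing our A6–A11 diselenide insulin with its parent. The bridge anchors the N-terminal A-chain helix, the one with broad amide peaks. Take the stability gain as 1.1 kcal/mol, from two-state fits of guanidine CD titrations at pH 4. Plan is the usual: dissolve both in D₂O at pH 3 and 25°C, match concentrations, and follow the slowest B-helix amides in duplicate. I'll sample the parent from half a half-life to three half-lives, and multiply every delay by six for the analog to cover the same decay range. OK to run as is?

At 25°C, 1.1 kcal/mol corresponds to a factor of about 6.4, so the arithmetic is right. Applying it to exchange, though, requires that the opening which exposes these B-helix amides be the same transition that the guanidine titration measured.

At pH 3, intrinsic exchange is slow enough that rates should reflect opening equilibria. The shift from pH 4 and the use of D₂O affect both proteins and should partly cancel. Matching concentrations also limits differences from self-association, provided the substitution leaves dimerization similar.

Cooperativity worries me more. The slowest amides track overall stability in proteins that unfold as one unit, but the broad peaks suggest that insulin's N-terminal A-chain helix moves on its own. That is precisely the segment the diselenide anchors. CD sums signal from all the helices, so tightening this one could improve the fitted stability, and a smooth two-state fit would not reveal where the gain lies. The B helix has its own anchors at B7 and B19. If its amides exchange through openings that leave the A6 to A11 region much as it was, they would gain little protection. Packing against the bridge could transmit some benefit, but I cannot count on all of it.

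I think a slowdown well short of sixfold is likely, possibly almost none, though I can't predict the factor. If the rate is unchanged, the scaled schedule runs from three to eighteen half-lives. Only 12.5% of the signal would remain at the first point, and most later spectra would show noise.

So I would change the schedule before booking. Give the first analog sample an immediate spectrum and the parent's delays, extending toward the sixfold times only while signal remains, then time the duplicate from that measured rate.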